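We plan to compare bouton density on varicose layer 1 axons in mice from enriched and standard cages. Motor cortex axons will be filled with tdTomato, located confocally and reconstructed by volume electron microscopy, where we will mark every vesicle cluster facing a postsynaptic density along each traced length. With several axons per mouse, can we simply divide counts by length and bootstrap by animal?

**Best answer:** Filled, beaded axons bring to mind the trouble with recognising things by contour, which is that unrelated objects of the same shape enter the tally. When fluorescent varicosities stand in for boutons, swellings with only mitochondria, or nothing much, inside can inflate the count, while synapses between swellings are missed. Laboratories disagree on the extent, so anyone counting that way should check their own pathway.

Those errors require the contour to decide what gets counted. Your fluorescence only locates the axon. Each site is accepted on its synaptic ultrastructure, and you search the whole length, so an empty swelling scores nothing and a shaft synapse is included.

Go ahead without a correction factor. Divide presynaptic sites by traced length, resample mice within each housing group, and report the difference with its interval.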